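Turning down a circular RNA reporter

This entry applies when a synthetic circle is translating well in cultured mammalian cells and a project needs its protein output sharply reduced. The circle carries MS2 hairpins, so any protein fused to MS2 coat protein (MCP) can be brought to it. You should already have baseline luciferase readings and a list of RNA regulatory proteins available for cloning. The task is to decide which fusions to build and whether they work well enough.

1. Build CNOT7 and DCP1A fusions first. Although they belong to the deadenylation and decapping machinery, each can lower output from a circle by more than 90%. The familiar circle-decay factor YTHDF2 gives nearer 40% on plasmid-derived circles, which is only an approximate comparison.
2. Extend the list by demonstrated repression, because enzyme function predicts it poorly. CNOT7 still works with its active site disabled, and you should not count on DCP2, the decapping enzyme itself. Recruitment of other machinery is a possible but unproven explanation. TOB2, CNOT2, CNOT4 and ZC3HAV1 are reserves with support from plasmid reporters.
3. Use RNase R-treated circles and supply the effector as capped, tailed mRNA. A plasmid reporter would also expose splicing and the linear precursor to the effector. Check the circles by electrophoresis, because linear RNA can survive digestion.
4. Plate 20,000 cells per well in a 96-well plate. A day later, deliver 75 ng of effector, 12.5 ng of hairpin-bearing firefly circle and 12.5 ng of hairpin-free Renilla circle. Renilla corrects for delivery.
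5. Read at 48 hours. Divide the firefly/Renilla ratio with effector by the ratio with Flag-MCP, which accounts for coat protein binding alone. Look for a value around 0.1 or below.
6. Confirm that repression needs the hairpins and that raw Renilla is stable, to exclude general suppression.
7. Run a time course and a dose series. Evidence on synthetic circles comes from one reporter system, so new cells, IRESs and hairpin positions need checking.
8. Perform RT-qPCR across the junction before reporting decay. Less protein with unchanged RNA suggests translational repression, although RNA held in endosomes can hide degradation.
9. Use CNOT7 D40A only to ask whether catalysis matters. It represses, so it is unsuitable as a negative control.

Report the fraction remaining, since strong repression does not establish complete shutoff.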